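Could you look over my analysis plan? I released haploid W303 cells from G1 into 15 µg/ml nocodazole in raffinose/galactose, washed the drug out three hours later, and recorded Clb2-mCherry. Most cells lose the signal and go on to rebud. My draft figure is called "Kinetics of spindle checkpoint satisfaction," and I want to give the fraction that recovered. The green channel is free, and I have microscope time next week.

Retitle the figure "Onset of Clb2 degradation (APC/C activation)" and state that attachment is unknown. Under these conditions, expect over half of fully degrading cells to start with Mad2 still at kinetochores. They are slipping, and rebudding does not exclude that. Reattachment can take an hour, and modelling suggests that the arrest weakens as unattached kinetochores dwindle, so washing may itself encourage escape.

Use next week's session as follows.

1. Record Mad2-GFP with Clb2-mCherry from G1, taking about eleven Mad2 planes 0.3 µm apart.
2. Average background-subtracted Clb2 across mother and bud, smooth it, and mark where sustained loss begins.
3. List separately arrested cells and partial degraders, which lose less than half their signal within 90 minutes.
4. Deconvolve and maximum-project the Mad2 stacks, then apply a Laplacian-of-Gaussian filter. Each cell's maximum is its localization index.
5. Make the decisive call at degradation onset. An index above 1.1 times the highest G1 index indicates slippage, and a lower one indicates satisfaction.

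Report only the latter group as recovered, and confirm that nearby thresholds support the same conclusion.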